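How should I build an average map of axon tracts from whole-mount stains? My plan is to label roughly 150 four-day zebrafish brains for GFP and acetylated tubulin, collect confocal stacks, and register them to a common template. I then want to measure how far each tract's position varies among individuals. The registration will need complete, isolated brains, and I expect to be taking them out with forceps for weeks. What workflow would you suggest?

First, test bulk isolation on about ten spare larvae, because the map depends on a supply of undamaged brains. Larvae fixed in trichloroacetic acid (TCA) and treated with collagenase can fall apart and release their brains whole, which could spare you those weeks.

Fix anesthetized larvae overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton X-100). Wash several times, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. Wash in PBST at the first sign of breakup, or at 20 minutes, then swirl gently and pick out the brains.

The yield is not established, so count the intact ones. Both your antibodies work on four-day brains prepared like this. Stain them beside a few hand-dissected siblings in your normal fixative, and compare shape and tract positions, since any distortion would enter your map.

If only dissection preserves the anatomy, keep dissecting. If recovery, anatomy and signal are good enough, isolate the whole set in bulk and build your template from those stacks.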